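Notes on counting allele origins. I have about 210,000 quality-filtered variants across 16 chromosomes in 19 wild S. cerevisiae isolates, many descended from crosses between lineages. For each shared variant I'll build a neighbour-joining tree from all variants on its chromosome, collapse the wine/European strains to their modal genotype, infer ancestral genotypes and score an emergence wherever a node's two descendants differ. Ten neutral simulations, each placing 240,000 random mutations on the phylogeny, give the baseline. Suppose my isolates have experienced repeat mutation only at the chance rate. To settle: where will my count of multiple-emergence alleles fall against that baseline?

The comparison assumes that one tree describes the ancestry of every site on a chromosome. That holds in the simulations, where mutations are placed directly on the tree. In isolates descended from crosses, however, recombination gives different segments different genealogies. An allele that arose once and passed between lineages can then appear on separate branches and be scored as emerging repeatedly. Collapsing the wine/European strains removes conflicts within that group, but leaves the segments it has donated to mosaic isolates.

The likely size of this effect is large relative to chance recurrence. Roughly, 240,000 mutations across 12 million bases give 2,400 sites hit twice, of which about a thousand would receive the same allele. Tree conflict at just 1% of the 210,000 variants would add about 2,100 cases, and with many mosaic isolates a much larger fraction is plausible. Mutation-rate variation and residual genotyping errors could add more, but are unlikely to rival recombination. The slightly larger simulated mutation total is far too small an offset.

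The observed count should therefore fall well above the baseline, probably by severalfold or more, even with repeat mutation at exactly the chance rate. The excess would mainly measure shared ancestry that the chromosome trees cannot represent. A usable baseline needs simulations with recombination and admixture, passed through the same tree building and scoring. Local trees would also help, as would checking flanking haplotypes: inherited copies should share their surrounding variants, whereas independent origins should generally sit on different backgrounds.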